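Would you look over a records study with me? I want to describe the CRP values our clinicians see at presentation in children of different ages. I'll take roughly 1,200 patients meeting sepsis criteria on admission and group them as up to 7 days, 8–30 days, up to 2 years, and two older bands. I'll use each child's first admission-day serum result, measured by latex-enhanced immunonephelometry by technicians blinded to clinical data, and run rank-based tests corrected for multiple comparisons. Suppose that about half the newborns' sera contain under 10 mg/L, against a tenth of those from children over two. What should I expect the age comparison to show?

The difference you describe is large. If half the newborns are below 10 mg/L, their median is about 10 mg/L, whereas that same value marks only the tenth percentile for children over two. Rank-based tests suit these skewed data, and low results can be treated as ties if they fall below the assay's reporting limit. As a rough guide, with just 100 children in each group, a gap of 40 percentage points has a standard error of about 6 points. With 1,200 patients overall, correcting for ten pairwise comparisons should not threaten it unless one of those bands is very small.

I did consider whether newborns are simply sampled earlier in their illness. CRP starts rising roughly six hours after the stimulus and peaks at around two days, and a baby under observation may have blood taken sooner than an older child brought from home. That could contribute to the gap, and it would matter if you were claiming that newborns are less able to produce CRP. But you want to describe what clinicians see at presentation, and the time at which children present is part of that. The first admission-day result is exactly the right measurement, and adjusting away the timing would answer a different question.

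You should expect a clear, statistically significant age difference, with lower presenting CRP in newborns than in children over two. The intermediate bands may well fall between them, although your figures do not establish that order. Report each band's median, interquartile range and proportion below 10 mg/L. The message for your clinicians is that about half of newborns meeting sepsis criteria have a first CRP under 10 mg/L, about five times the proportion in older children, so a low initial value cannot rule out sepsis in a newborn.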